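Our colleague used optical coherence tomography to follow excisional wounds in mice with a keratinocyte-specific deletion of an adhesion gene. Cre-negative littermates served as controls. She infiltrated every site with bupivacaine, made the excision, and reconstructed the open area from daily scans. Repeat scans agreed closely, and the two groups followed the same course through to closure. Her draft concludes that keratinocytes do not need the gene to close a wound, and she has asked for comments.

**Review**

The conclusion must wait for a cohort without bupivacaine. Infiltration can retard early repair long after the block wears off, bringing controls down to the pace of mutants without shifting the final closure day. Even a perfect scanner would then record matching curves, and more animals would only tighten the misleading estimate.

Allocate Cre-positive and Cre-negative mice at random to saline or bupivacaine in one concurrent experiment. Have veterinary staff choose alternative analgesia for all four groups, recognising that systemic drugs can also alter repair.

Express each scanned area as a fraction of its baseline. Average each pair of consecutive daily fractions through day 5, and total the five averages to give one score per mouse. Subtract the mutant-minus-control difference with bupivacaine from that with saline, and report the confidence interval. Pilot variance should set the numbers for this interaction.

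The drug's effect is inconsistent across laboratories, so check directly whether it slows these controls while narrowing the gap. Meanwhile, the draft should report no detected difference under bupivacaine, acknowledge possible masking, and leave the gene's role open.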